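A syringe of barium chloride, emptied into a mouse muscle to injure it, also kills many of the stem cells whose activation is being timed. Larger volumes kill more and delay division, so activation looks sluggish.

Deleting an inhibitory receptor subunit in adult mouse hypothalamic neurons excites them, but can kill them over weeks, probably through overexcitation. The ensuing obesity may be credited to altered signalling. In both cases, injury passes for regulation.

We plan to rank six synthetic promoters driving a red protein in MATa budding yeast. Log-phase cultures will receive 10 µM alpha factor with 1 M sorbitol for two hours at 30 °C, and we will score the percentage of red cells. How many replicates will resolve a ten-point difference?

Before counting replicates, notice that the measured cells must endure two strong treatments at once. Exposure beyond established tolerance can kill, and repetition only makes the resulting bias more precise.

| System | Exposure | Misreading |
|---|---|---|
| Muscle | Large injection | Slow activation |
| Hypothalamus | Weeks of disinhibition | Altered signalling |
| Yeast | Sorbitol with pheromone | Active promoter |

The yeast error has its own twist. Dead cells can fluoresce red, which flatters weak promoters.

Expect about a third of the cells to die in this mixture, against about 6% with 0.75 M KCl in place of sorbitol. The reason is unknown. Use KCl, and pilot untreated, single and combined treatments, counting several hundred cells each with 0.01% methylene blue. Exclude dead cells by a criterion independent of the reporter, and treat reporter-free yeast identically. Then calculate replicates from the variation in live-cell scores between independent cultures.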